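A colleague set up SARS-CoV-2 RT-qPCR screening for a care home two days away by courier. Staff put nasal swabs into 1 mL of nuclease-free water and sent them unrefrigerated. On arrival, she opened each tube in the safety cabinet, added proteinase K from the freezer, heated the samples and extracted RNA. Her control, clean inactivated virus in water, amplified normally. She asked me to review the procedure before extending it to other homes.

The enzyme goes in two days too late. Nasal RNases are free to act throughout the journey, and digestion on arrival cannot restore lost RNA. Her control would miss this because it contains no nasal fluid. She is also uncapping infectious samples.

I would send out tubes already holding 1 mL of 0.4 mg/mL proteinase K in nuclease-free water. The dilute enzyme keeps at room temperature, so a batch can serve for about two weeks. It should hold viral RNA steady for up to three days after swabbing, probably by digesting the RNases. Returned tubes stay shut for 30 minutes at 37°C and 30 minutes at 75°C, then go to extraction. They count as infectious until she has validated inactivation with her tubes and heater.

Support for this is limited, and the sensitivity gained over her routine is unmeasured. She should spike intact virus into pooled nasal fluid, hold it in the new tubes at the worst courier temperature, and compare it with a reference in RNA stabilizer. Paired patient swabs should follow before she reports results.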